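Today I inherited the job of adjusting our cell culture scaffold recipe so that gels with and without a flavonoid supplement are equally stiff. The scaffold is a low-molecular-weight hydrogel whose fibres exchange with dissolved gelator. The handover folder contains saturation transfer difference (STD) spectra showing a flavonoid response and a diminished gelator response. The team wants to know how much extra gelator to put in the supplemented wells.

Before choosing an amount, I need to know the direction of the correction. Adding gelator presumes that the flavonoid has evicted some, but fibres have no fixed capacity. The flavonoid could be joining them and slowing gelator release, which would also diminish STD. Topping up an already stiffer scaffold would widen the mismatch, and we might credit the supplement for the cells' response to mechanics.

I will make both gels in our medium at one gelator concentration. Once their proton signals are steady, fully relaxed spectra with a coaxial standard will give me the solid fraction, 1 − visible concentration/total concentration. I also need carbon-13 cross-polarisation magic angle spinning spectra of hydrated samples to see whether the flavonoid is rigid.

Broad flavonoid peaks and more solid gelator would mean we may need less gelator. More dissolved gelator would favour a top-up. Weak flavonoid STD with no rigid peaks may require no adjustment.

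None of this yields a dose for our particular scaffold, so I will set that by rheology across a short concentration series.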